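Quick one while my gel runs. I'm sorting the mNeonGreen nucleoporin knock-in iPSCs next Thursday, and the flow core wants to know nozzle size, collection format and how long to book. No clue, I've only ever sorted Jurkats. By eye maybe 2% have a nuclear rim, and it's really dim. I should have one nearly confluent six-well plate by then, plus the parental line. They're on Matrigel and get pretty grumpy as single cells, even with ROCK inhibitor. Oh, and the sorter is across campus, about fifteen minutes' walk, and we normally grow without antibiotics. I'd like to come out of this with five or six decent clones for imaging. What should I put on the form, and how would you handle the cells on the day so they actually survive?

Ask for a 100 µm nozzle at about 20 psi, a sterile bulk sort into tubes, and two hours including setup. I'd pick clones afterwards, since fragile iPSCs survive better together and a dim gate will admit some negatives.

Keep one well back as insurance and harvest the rest at 70 to 80% confluence, after an hour in 10 µM Y-27632. Use Accutase for 5 to 7 minutes, pipette gently and spin at 200 g. Resuspend at 1 to 2 million cells/ml in medium with 15 mM HEPES and CloneR2 or CEPT, which both usually beat Y-27632 alone. Carry the cells over chilled, bring collection tubes containing the same medium, and strain at 35 to 40 µm just before sorting. Have your Matrigel plates waiting in the incubator.

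Prepare the parental line identically to set the gate. Select DAPI-negative singlets, then plot green against a neighbouring channel such as PE, so dim positives peel away from the autofluorescence diagonal. Aim for 10,000 to 20,000 cells, skipping very bright outliers, which may be misintegrations. If there's no distinct population, take the greenest 1 to 2% relative to that diagonal.

Seed 1,000 and 3,000 cells into two 10 cm dishes, and put the rest in one well of a 24-well plate to expand and freeze. Add pen/strep for the first few days, leave the dishes undisturbed for 48 hours, and withdraw the survival supplement according to its protocol. If the sparse dishes fail, reclone from the pool. Sorting directly into 96-well plates is better if you need documented single-cell origin, but I'd do that from the recovered pool too.

Pick about 24 well-separated colonies at 8 to 12 days and screen duplicates on imaging-quality plates, since dim rims are easily missed through ordinary plastic. Keep ten or so with a rim in every cell, so that five or six remain after junction sequencing, karyotyping and mycoplasma testing.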